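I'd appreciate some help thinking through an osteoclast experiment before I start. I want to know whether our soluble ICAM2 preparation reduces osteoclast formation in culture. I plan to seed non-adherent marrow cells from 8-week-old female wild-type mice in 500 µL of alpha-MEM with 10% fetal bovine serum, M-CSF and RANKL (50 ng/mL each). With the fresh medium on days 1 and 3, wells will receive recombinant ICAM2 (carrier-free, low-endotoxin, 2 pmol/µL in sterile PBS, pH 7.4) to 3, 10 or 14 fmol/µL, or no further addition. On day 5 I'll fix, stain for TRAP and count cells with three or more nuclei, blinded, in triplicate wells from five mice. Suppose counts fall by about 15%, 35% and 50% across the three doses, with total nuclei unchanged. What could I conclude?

The untreated wells get no PBS, so could the vehicle matter? Your top dose needs 3.5 µL of stock in 500 µL, or 0.7% of the volume. That little neutral PBS cannot plausibly halve osteoclast formation by diluting serum or cytokines. The protein is carrier-free and low in endotoxin, and unchanged total nuclei argue against cell loss as the cause.

Provided the trend holds across the five mice, with triplicates averaged for each, you could conclude that your soluble ICAM2 preparation reduces osteoclast formation in culture dose-dependently, by about half at 14 fmol/µL (14 nM), most likely by limiting precursor differentiation or fusion.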